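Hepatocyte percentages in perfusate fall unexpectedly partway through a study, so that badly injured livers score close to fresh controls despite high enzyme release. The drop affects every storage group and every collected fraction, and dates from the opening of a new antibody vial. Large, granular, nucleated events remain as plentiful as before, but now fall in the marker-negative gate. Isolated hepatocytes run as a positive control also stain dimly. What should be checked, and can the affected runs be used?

The new antibody vial is almost certainly at fault. The positive control is dim and the large, granular cells are still there, so hepatocytes are being shed as before but miscounted as negative.

First compare the labels for clone, conjugate, lot and concentration, since the usual volume of a more dilute stock would understain. Next most likely is damage from freezing, heat or light, which calls for a replacement. If the marker is intracellular, such as albumin, also confirm that the permeabilization buffer didn't change that week. A glance at the bead QC and voltages will exclude a coincident instrument shift.

The quickest test is to stain one batch of isolated hepatocytes with the suspect vial and with the old vial or another lot. Use twofold steps from a quarter to four times the usual amount, with equal cell numbers and a fluorescence-minus-one control. If more antibody restores separation, adopt that titer. If only the other vial works, replace yours. If both are dim, remake the buffers and try fresh cells.

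The affected percentages can't be used as they stand, but the runs are probably recoverable. Restain any fixed aliquots you kept. Otherwise, move the gate only if the dim cells still separate clearly from the negatives, remembering that hepatocytes are strongly autofluorescent. Failing that, gate on large, granular, nucleated singlets and validate this against marker-based counts from the earlier runs. If they agree across fresh and injured livers, apply that gate to the whole study and report it as a scatter-based estimate. Avoid a correction factor, because the loss across a threshold isn't proportional.

If agreement is poor, exclude the hepatocyte values from every run stained with that vial, keep the enzyme and other data, and check that the storage groups remain balanced. In future, overlap each new vial with the old one before it runs out.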